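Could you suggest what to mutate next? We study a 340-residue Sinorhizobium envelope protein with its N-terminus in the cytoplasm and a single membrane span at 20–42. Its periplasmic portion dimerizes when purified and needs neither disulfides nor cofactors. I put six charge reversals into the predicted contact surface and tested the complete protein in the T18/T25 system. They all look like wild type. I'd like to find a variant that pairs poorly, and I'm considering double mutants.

Retest your six before making more, because you may already have what you need. Membrane-tethered fusions can stay strongly positive with a damaged interface. High local concentration and bridging partners are possible reasons, though neither is proven.

1. Amplify residues 41–340 and attach each cyclase fragment at the N-terminus. Leave out any signal sequence. Getting this domain off the membrane and into the cytoplasm is the change that matters most.
2. Make matched pairs, with the same reversal on both partners.
3. Grow spots overnight at 30°C with 100 µM IPTG and 40 µg/mL X-gal. Include empty vectors, your existing constructs, and the unmutated fragment, which must be strongly positive for the test to count.
4. Check faded variants by western blot. Keep those with normal protein levels, even if their full-length counterparts are blue.
5. Verify independently, as experience with this tactic is slim. In cysteine-free, full-length protein, place one cysteine within about 8 Å of its counterpart, with a distant site as a control. Confirm unchanged phenotypes, treat cells with 200 µM bismaleimidoethane for 15 minutes on ice, quench, and compare dimer bands. Less dimer indicates separation or altered conformation.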